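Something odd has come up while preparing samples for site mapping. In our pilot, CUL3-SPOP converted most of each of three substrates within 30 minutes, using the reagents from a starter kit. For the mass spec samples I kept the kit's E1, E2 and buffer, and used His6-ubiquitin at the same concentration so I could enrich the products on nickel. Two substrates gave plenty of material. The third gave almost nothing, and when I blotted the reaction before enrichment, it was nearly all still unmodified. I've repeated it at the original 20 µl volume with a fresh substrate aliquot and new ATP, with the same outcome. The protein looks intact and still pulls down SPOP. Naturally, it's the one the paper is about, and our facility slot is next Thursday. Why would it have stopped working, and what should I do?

The likeliest cause is the switch to His6-ubiquitin. The tag, or salt or imidazole in the stock, can hurt one substrate more than others, even with SPOP binding intact.

Today, compare kit ubiquitin, His6-ubiquitin and buffer-exchanged His6-ubiquitin in 20 µl reactions, and order more untagged. If buffer exchange rescues it, keep your nickel plan. If all three fail, retry with the pilot's ligase and substrate batches.

If only the kit ubiquitin works, scale up with untagged and skip the nickel, since your pilot conversion makes enrichment unnecessary. Run 5 to 10 µg of modified substrate on a gel and submit the region above the unmodified band. Trypsin leaves the same diglycine remnant. Ask the facility to use chloroacetamide, because iodoacetamide can mimic that mark.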